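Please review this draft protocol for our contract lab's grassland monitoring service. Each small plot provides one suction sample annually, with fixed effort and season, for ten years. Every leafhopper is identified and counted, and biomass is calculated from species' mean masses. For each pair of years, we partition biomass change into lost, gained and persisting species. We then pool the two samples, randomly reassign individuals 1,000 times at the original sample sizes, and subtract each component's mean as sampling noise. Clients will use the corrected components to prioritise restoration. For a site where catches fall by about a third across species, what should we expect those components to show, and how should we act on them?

You should expect all three corrected components to be close to zero, even though the site has lost about a third of its leafhopper biomass.

The cause is the reshuffling at the original sample sizes. That makes sense when the number of individuals reflects how hard someone sampled, so that a difference in totals is a nuisance. Your effort is fixed, so the total catch is part of the ecological result. Suppose it falls from 300 to 200, with species proportions unchanged. Every shuffle also puts 300 animals in the first year and 200 in the second, reproducing the biomass decline on average, along with the apparent loss of rare species. Your real samples look like a typical shuffle, and the subtraction cancels the signal. More generally, the corrected components sum only to the change attributable to a shift in mean individual mass. More permutations or more years will not help.

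Other concerns are smaller. Fixed season limits phenological differences, and species' mean masses are adequate for a decline driven by numbers. Weather, sward height and patchiness can move a single suction catch considerably, but that argues for reading the ten-year trend, and does not justify removing abundance change.

A null suited to equal effort assigns each pooled individual to either year with probability one half, letting the totals vary. Its expected net change is zero, so the correction preserves the observed decline while allowing for chance appearances and disappearances. Your example should then show a negative total, mostly in persisting species if common ones dominate the biomass, with some excess losses as scarce species drop below detection. Those need not be local extinctions.

As drafted, the protocol would make broadly declining sites look stable and steer restoration away from them, so clients should not use those components. Switch to equal-probability reassignment, report the raw biomass change alongside it, and prioritise sites where the decline is sustained across years.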